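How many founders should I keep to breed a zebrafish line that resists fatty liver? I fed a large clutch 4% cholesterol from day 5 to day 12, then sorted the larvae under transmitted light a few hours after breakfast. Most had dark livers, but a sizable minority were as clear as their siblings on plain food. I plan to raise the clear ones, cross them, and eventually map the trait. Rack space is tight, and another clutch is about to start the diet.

Sorting straight off the diet is the usual approach, but it puts many susceptible fish in the clear group. Around a third of responders can look clear when recently fed, so you could spend generations breeding from misclassified founders.

Before choosing a number, sort your next clutch after about 48 hours without food. Give the final meal on day 12, move both diet groups to clean water two hours later, and image at that hour on day 14. Do not settle for one day, which still hides many responders. Doubling the cholesterol will not solve this either.

Use constant imaging settings and record mean liver gray value divided by that of neighboring muscle, where lower means darker. Make sure the fasted controls are clear, as starvation can cause steatosis too. The timing is approximate and may vary by strain, so watch some separately housed larvae at 0, 24 and 48 hours.

Only fish that remain clear are candidates, and there may be very few. Check a subset with Oil Red O before allocating tanks, and define your trait as resistance to fasting-associated steatosis at 48 hours.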